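If nature has two ways of getting something done, taking one away will tempt you to underrate it. Consider vinculin, an adhesion protein held closed by two latches. Release one by mutation, and it still refuses to condense into droplets with talin. That latch does matter, as you discover when you release the other as well.

Or take a drug that enlists two enzymes to destroy its target. Alter it to enlist only one, and it may lose no potency, probably because it builds up more inside cells and exploits the enzyme that remains. Each time, the surviving route conceals the loss.

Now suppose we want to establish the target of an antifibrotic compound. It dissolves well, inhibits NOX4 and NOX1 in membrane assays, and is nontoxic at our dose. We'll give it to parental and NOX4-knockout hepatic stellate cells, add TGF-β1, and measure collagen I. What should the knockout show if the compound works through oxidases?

You might predict a cell with nothing left to inhibit. But we have released just one latch, and collagen cannot tell us about the other. If NOX1 carries the response, the knockout will induce collagen and the compound will still block it. We would wrongly blame some unrelated target.

Here is what analogy couldn't tell you. These knockouts can lose their TGF-β-induced H₂O₂ rise yet have higher basal output, sustained by NOX1. Its expression is flat, while p22phox, the subunit they share, goes up. Laboratories disagree, so test it.

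Before dosing, compare absolute H₂O₂ rates in both genotypes, stimulated and unstimulated, and blot p22phox. Then give the knockout NOX1 siRNA. If NOX1 is responsible, silencing should mimic the compound, lowering both peroxide and collagen induction.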